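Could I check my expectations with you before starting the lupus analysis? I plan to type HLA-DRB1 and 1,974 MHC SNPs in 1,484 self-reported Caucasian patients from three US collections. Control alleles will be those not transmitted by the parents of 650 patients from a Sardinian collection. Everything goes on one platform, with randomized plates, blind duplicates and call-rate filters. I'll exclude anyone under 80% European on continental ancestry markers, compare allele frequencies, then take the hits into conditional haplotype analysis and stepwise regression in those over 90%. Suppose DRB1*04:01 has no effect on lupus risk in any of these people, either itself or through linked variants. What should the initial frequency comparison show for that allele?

I'll start with what separates the two sets of chromosomes besides lupus. Untransmitted parental alleles are good controls because they represent the population that the families came from. Here that population is Sardinia, while the cases are Americans, probably of largely northern and western European descent. The ancestry matching that makes family controls attractive doesn't carry over to someone else's patients.

Is the difference large enough to matter for this allele? DRB1*04:01 follows a strong north-to-south gradient in Europe. Its frequency is roughly 8 to 10% in European Americans and around 1% or less in Sardinians, whose DR4 haplotypes mostly carry other subtypes, such as *04:05 and *04:03. With 2,968 case chromosomes and 1,300 control chromosomes, a gap of about two percentage points would be detectable. I'd expect roughly 240 to 300 copies in the cases against a dozen or so, perhaps fewer, in the controls.

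Would any of the safeguards cancel that? A common platform, randomized plates and duplicates address typing error, but these genotypes would be correct. Continental markers will classify both groups as European, so neither the 80% nor the 90% threshold removes the difference. Conditional analysis won't reliably help either, because the allele can stay in the model as a marker of northern ancestry and look like an independent signal.

So even with no effect on lupus, I'd expect DRB1*04:01 to appear strongly enriched in the patients, with an odds ratio of very roughly ten and a tiny P value. That would be a false risk association from population stratification. I'd compare the US cases with European American controls matched on within-Europe ancestry, using markers outside the MHC, and analyse the Sardinian families separately by transmission testing. There, heterozygous parents should transmit the allele about half the time, although few will carry it.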